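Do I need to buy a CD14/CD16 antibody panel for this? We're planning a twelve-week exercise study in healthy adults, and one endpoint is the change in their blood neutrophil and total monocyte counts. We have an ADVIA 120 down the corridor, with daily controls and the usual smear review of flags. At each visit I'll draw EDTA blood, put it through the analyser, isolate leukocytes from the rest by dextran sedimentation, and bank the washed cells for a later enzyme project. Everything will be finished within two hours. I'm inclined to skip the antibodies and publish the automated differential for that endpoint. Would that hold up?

What would the antibodies add? They would mainly separate classical, intermediate and nonclassical monocytes. Your endpoint is total monocytes and neutrophils, which the analyser is built to count.

Could it put cells in the wrong group? The ADVIA 120 classifies them largely by size and peroxidase staining. In someone with inherited myeloperoxidase deficiency, neutrophils can be present yet appear as monocytes or large unstained cells. Is that a serious threat here? I don't think so. The condition is uncommon, and marked cases give an abnormal pattern that your flag and smear review should catch. It is also a stable trait, so it is unlikely to mimic a training effect across a group.

Could training shift monocytes out of their gate? Nonclassical monocytes have less peroxidase, so a few may be counted elsewhere. They are a small minority, however, and I expect little effect on the total. Monocyte counts are noisier than neutrophil counts, but each person is compared with their own baseline on one instrument. Daily controls should reveal drift over the twelve weeks.

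Does the dextran step distort anything? It can lose or activate cells, but you count whole blood beforehand. It can't affect this endpoint. What about ageing in EDTA? Two hours is comfortably within the usual stability period.

Could the counts change without any lasting adaptation? Yes, a recent workout or a different time of day can move both. Those are real changes in circulating cells, though, and antibodies would register them too. Ordinary consistent scheduling deals with that.

I'm confident that the automated differential will hold up for this endpoint. Skip the panel and report absolute counts. Just draw each person's blood at the same time of day, after the same rest period since their last session.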